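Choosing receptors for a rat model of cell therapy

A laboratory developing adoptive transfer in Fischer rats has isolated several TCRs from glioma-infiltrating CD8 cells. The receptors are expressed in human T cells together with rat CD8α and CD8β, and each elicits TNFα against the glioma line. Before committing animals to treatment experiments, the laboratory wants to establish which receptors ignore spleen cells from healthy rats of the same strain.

An assay used to exclude recognition must detect weak responses. Degranulation generally requires less stimulation than cytokine production, so normal cells presenting little antigen may elicit clear CD107a staining with scarcely any TNFα. CD107a should therefore be the primary measurement, with TNFα recorded in parallel.

Candidates and several irrelevant receptors are incubated with medium, tumor, and dye-labeled splenocytes, both fresh and cultured. Fluorescent anti-human CD107a is present from the outset. Brefeldin A and monensin are added after one hour, and cells are stained at five hours. Analysis is restricted to live, dye-negative cells bearing the introduced receptor and coreceptor.

For each marker, the threshold is B + 3s. Here B is the greater of the candidate's medium value and the irrelevant-receptor value on matched targets, and s is the negative controls' standard deviation. Reproducibly exceeding either threshold indicates self-reactivity, although it does not prove toxicity.

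Support for this readout gap is limited and comes from mouse receptors. Its size in rats should be checked by titrating a known peptide onto splenocytes with the corresponding TCR.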